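**Finding hydrolases that a zymogram misses**

In *Enterococcus faecalis* JH2-2, supernatant from a mutant lacking three known autolysins gives no zymogram band on parental cell walls. Yet it reveals another hydrolase, AtlE, on autoclaved cells of a poorly cross-linked mutant. Relying on parental walls alone can therefore make you miss an enzyme.

The likely but unproven explanation is that a looser wall clears after fewer cuts. Alternatively, using autoclaved whole cells, possibly with longer renaturation, may be enough. The weakened substrate is workable, but is not shown to beat identically prepared parental cells.

To use it, grow a Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant, which lacks three class A penicillin-binding proteins. Prefer your enzyme's own strain background, because AtlE from strain OG1RF barely digests JH2-2 walls in suspension. Matching is not always essential, since that enzyme still gives a band on weakened JH2-2 cells.

Harvest at an OD600 of about 0.3, because AtlE and the autolysin AtlA digest unstripped exponential-phase walls better than stationary-phase walls. Autoclave the cells, strip wall polymers from half with trichloroacetic acid or 1 M HCl, and wash them. Cast equal amounts of stripped and unstripped cells in separate gels.

Never use stripped material alone, because acid stripping abolishes digestion by AtlE. However, removing teichoic acids can make staphylococcal walls more digestible, even poorly cross-linked ones. Stripping also helps *E. faecalis* AtlA on stationary-phase walls but hinders it on exponential-phase walls. These stripping and growth-phase effects occur in suspension and are not established for zymograms.

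Load 20 µL of overnight culture supernatant. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, or for 36 hours when comparing band strengths. Confirm a band's identity by gene deletion and complementation.

To check whether weakening helps, run the same supernatant on equal amounts of identically prepared parental and weakened cells, both stripped and unstripped, renaturing for 72 hours. Include a known hydrolase and a negative control. A reproducibly clearer band on weakened cells shows a benefit beyond preparation, though not necessarily from lower cross-linking. Equal bands mean autoclaved parental cells suffice. If your sample stays blank throughout, try a suspension assay.

Success with weakened cells is established only for AtlE from these two strains on the JH2-2 mutant, and failure on parental walls only for JH2-2. Blank lanes never prove absence.

Keep parental walls to follow an enzyme that already gives a clear band. To measure native-wall digestion, use the producing strain's normal, unstripped walls in suspension, which works for purified OG1RF AtlE. If you suspect a missing enzyme, try autoclaved weakened and parental cells, each both stripped and unstripped.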